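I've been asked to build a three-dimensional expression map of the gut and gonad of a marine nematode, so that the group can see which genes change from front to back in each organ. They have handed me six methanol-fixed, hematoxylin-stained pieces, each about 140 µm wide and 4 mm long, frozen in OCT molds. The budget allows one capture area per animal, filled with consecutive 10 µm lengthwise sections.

The map needs a nearly complete stack, so I should think about cutting first. Full-length sections number about (d − L tan θ)/t, for diameter d, length L, tilt θ and thickness t. I get 14 if the worm is level, seven at 1° and none at 2°. I can't assume these froze level, and squaring the block face won't move the worm inside.

So I'll make the cutting plane first and put the worm on it. I'll freeze plain OCT on the chuck, section it flat, lock the head angle and mark the chuck's rotation. Then I'll free a piece, keeping it cold and clearing away old OCT that could prop it up. Its whole length must touch the bed. I'll cover it with chilled OCT, freeze it at once, retract the head, reseat the chuck at the mark and let it equilibrate. Both ends should then appear within a few sections of each other.

Evidence that this spares RNA is limited, so I'll first request spares and compare RNA integrity with and without the transfer.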